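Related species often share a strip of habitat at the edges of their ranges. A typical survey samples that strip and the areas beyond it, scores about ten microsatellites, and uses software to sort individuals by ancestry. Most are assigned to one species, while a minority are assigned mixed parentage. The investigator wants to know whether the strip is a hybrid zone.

Microsatellite alleles arise by gaining and losing repeats, so separate lineages can reach the same length independently. A pure individual may therefore carry several alleles typical of the other species. Thousands of loci would outweigh this coincidence, but ten may not, and NewHybrids can confidently read it as mixed descent.

Suppose N individuals include H real hybrids, detected with probability s, while pure individuals are mislabeled with probability f. Then:

Expected calls = sH + f(N − H).

Setting H to zero still leaves Nf calls. Since f can be around a tenth, fully isolated species can appear to form a hybrid zone. That figure rests on limited evidence and depends on the markers and cutoff.

To find your own f, simulate parentals and hybrids from pure references, analyze them exactly as you did the survey, and take the fraction of parentals labeled hybrid. A count within the uncertainty of Nf does not establish interbreeding. Also require calls to persist in Structure at K = 2, in subsets, and with references removed. Describe them as putative until genome-wide SNPs show mixed ancestry.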